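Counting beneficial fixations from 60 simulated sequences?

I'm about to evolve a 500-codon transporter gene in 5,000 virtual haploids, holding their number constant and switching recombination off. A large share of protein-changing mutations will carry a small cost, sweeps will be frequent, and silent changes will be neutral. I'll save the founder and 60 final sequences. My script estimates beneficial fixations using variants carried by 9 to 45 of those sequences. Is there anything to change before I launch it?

Best answer: Change 45 to 59. Your present range is 15–75%, and in simulations with your settings it overestimates adaptation. Each sweep fixes a whole linked sequence, including any slightly costly mutations on it, and your script will score those hitchhikers as beneficial.

Use the founder to identify the new allele at each site. Among new alleles present in 9 to 59 sequences, call the protein-changing count PA and the silent count PS. Call the fixed protein-changing and silent counts kA and kS. Your McDonald–Kreitman estimate is kA − kS × PA/(PS + 1). For an interval, resample entire sequences with replacement and recalculate.

Don't assume the answer is now exact. Widening reduces the bias, and it does less good when beneficial mutations compete with each other.

This advice follows from your settings. With few slightly costly mutations, 9 to 45 would be less biased. With rare sweeps and strong purging of harmful mutations and their linked variation, both ranges tend to come out low. You have many costly mutations and frequent sweeps, so run it with 9 to 59.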